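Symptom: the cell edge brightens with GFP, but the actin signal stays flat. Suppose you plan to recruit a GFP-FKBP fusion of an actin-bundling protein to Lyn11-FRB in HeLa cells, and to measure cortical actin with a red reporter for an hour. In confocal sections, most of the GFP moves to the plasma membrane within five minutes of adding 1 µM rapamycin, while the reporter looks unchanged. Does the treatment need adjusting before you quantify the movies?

Leave the treatment as it is. A flat actin trace misleads when the protein never reaches its anchor. That happens with overexpressed GFP-FKBP-DAAM1 in HeLa cells, where the intact actin network limits movement so much that an hour of rapamycin achieves little, and latrunculin A is needed to get it there.

Your GFP channel shows that most of the fusion arrives within five minutes. Delivery is therefore adequate, even though this protein binds actin. Depolymerizing the network would only disturb the cortex you want to measure.

Continue with 1 µM rapamycin alone, and image vehicle-treated dishes with the same settings. For each cell, subtract background, divide the reporter intensity in a narrow band at the edge by that in the interior, and normalize to the frames before addition. Plot the equivalent GFP ratio alongside it to show when the protein arrives. If the actin ratio follows the vehicle control, report that recruiting this fusion produces no detectable gain in cortical actin over the hour.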